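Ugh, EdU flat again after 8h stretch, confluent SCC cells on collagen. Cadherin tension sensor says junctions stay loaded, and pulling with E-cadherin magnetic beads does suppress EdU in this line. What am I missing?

An opposing signal from FAK is the likeliest gap. In order, I'd consider these:

1. Stretch also promotes proliferation. Beads load cadherins selectively, whereas stretching collagen also loads integrins and can activate FAK even with few visible focal adhesions, cancelling the junctional brake. Add PF-573228 two hours before stretch and keep it throughout. Start at 10 µM and titrate to the lowest dose that blocks FAK activation while preserving attachment and measurable EdU. Lower strain or less serum may also help.
2. The readout is too early. Cells already replicating keep labelling for hours. Stretch for 16 to 24 hours and add 10 µM EdU for only the last 30 to 60 minutes. EdU present throughout would label cells before they arrest.
3. The added junctional load is too small. Cadherins are under tension at rest, so check that the sensor differs from static throughout, ideally by as much as with beads. If it doesn't, increase strain in steps.

Next run, compare stretch and static at eight hours, each with vehicle or inhibitor, plus a 24 hour vehicle pair. Masking may not occur in every line, so check that stretch raises basal FAK pTyr925 staining and the inhibitor prevents this. Co-stain for phospho-Rb, p27 and YAP. Falling phospho-Rb before EdU moves indicates timing. Nuclear YAP and a dip only with inhibitor suggest competing signals. If that dip is junctional, alpha-catenin knockdown should abolish it under the same inhibition.

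If it stays flat, stretch cells on E-cadherin-Fc coated membranes to load cadherins with much less integrin input.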